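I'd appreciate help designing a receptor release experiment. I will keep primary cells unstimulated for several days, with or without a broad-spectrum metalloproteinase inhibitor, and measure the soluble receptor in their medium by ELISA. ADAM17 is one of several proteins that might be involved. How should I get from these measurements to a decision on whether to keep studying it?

Let the strength of inhibition decide the next step. A strong block in healthy cells supports metalloproteinase dependence, though it names no enzyme. A weak block calls for ADAM17 knockdown before you drop it.

The precedent is FAS in primary human vascular smooth muscle cells, whose release is lowered by knockdown but scarcely by BB-94 or GM6001. Its cause and wider reach are uncertain, so treat knockdown as a sensible check with no guarantee of doing better.

Use two independent lentiviral shRNAs and a non-targeting control in separate cultures. Allow 48 hours each for growth, puromycin selection and recovery, and confirm depletion by western blot. After 72 more hours, measure receptor in the medium per cell, because lysates can miss the effect. Include matched cultures with 10 µM BB-94 or vehicle, and discount negatives from any treatment that fails to suppress a known ADAM17 substrate.

If both shRNAs lower release, keep studying ADAM17, and look at splice variants, vesicles and rescue before saying that it cuts your receptor.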